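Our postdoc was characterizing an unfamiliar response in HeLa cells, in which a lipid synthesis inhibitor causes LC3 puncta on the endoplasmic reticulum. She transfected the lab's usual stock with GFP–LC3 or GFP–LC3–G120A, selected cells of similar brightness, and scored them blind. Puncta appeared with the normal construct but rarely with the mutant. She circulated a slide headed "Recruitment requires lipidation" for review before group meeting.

Test both constructs in ATG5-knockout cells before keeping that heading. G120A can stay diffuse in wild-type cells yet form puncta under the same stimulus once no LC3 can be lipidated. Endogenous lipidated LC3 may simply be recruited first, and blind scoring cannot correct for that. This mechanism is unproven, and the limited evidence concerns infection, so her inhibitor may behave differently.

She should establish that chloroquine produces no LC3-II in the knockout, then run each construct separately in both lines with vehicle, inhibitor and two hours of starvation. The last should induce puncta only with normal LC3 in parental cells. Each combination needs its own vehicle subtraction, as knockouts build up p62 aggregates that bind LC3.

If the inhibitor brings both constructs to the reticulum in knockouts, as judged with a membrane marker, her conclusion reverses. If neither responds there although the target membranes still form, it is supported. Meanwhile, the slide should read, "G120A was not recruited in cells containing endogenous lipidated LC3."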